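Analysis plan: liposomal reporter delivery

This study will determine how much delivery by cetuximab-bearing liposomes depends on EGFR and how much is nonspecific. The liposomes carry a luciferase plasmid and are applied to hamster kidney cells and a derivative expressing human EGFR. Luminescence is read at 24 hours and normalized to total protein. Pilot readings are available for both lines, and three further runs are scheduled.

Background will be measured within each line, because cetuximab may recognize hamster EGFR despite missing mouse EGFR. Parental readings could therefore overstate nonspecific delivery.

Both lines will receive vehicle, liposomes, or liposomes plus free cetuximab, titrated to maximal inhibition and present from one hour beforehand onward. After vehicle subtraction, the blocked signal (B) will estimate nonspecific delivery, and unblocked minus blocked (U − B) will estimate EGFR-dependent delivery.

A reproducibly positive parental U − B will suggest entry through hamster EGFR. Evidence for that route is limited, so confirmation will require knockdown or knockout.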